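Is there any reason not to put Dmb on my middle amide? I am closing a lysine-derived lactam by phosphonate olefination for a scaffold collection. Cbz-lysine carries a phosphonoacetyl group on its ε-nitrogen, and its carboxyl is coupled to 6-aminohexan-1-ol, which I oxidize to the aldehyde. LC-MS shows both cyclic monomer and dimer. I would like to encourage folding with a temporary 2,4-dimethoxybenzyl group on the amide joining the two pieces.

Go ahead, because that is a sensible first choice for your chain.

Central Dmb causes trouble in the 12-membered lactams made from 1,2-amino alcohols. After oxidation, their amide nitrogen sits directly on the aldehyde's α-carbon, and a large substituent can shut down cyclization, probably through crowding. Those substrates need Dmb on the lysine ε-nitrogen. You used 6-aminohexan-1-ol, so five methylene groups separate the nitrogen from the aldehyde carbon. Your proposed site is already remote from the electrophile.

Reductively aminate 2,4-dimethoxybenzaldehyde with the amino alcohol, couple the resulting secondary amine to your phosphonoacetyl lysine, and oxidize as before. Keep the closure dilute. Reasonable starting conditions are a two-hour addition to Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4) in THF, ending around 5 mM, followed by a night at room temperature.

How much folding helps in your larger ring is uncertain. Check the monomer-to-dimer balance against your existing NH compound before committing the whole batch, and use the vinyl coupling, about 15 Hz for E, to assign the alkene.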